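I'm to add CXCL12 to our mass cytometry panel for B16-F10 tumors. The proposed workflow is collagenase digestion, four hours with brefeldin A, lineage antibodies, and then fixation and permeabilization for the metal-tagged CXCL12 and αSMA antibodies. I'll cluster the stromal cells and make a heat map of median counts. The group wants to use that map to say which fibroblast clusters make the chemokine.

The counts for each cell will come from all the tagged antibody it carries into the plasma. Antibody added after permeabilization binds accessible CXCL12 on both sides of the membrane, and the instrument adds it all together. Brefeldin A blocks export but won't clear the outside of a cell.

That matters for these tumors. By fluorescence cytometry, CD34-low αSMA-low fibroblasts in B16-F10 digests are strongly CXCL12-positive after permeabilization, with most of the signal on their surface. The transcript is enriched in the other bright subset, the CD34-high cells. My heat map could color both as sources, and an isotype wouldn't warn me. I can't assume the same surface share with our reagents, so I'll start by measuring it.

1. I'll split every digest at the end of the incubation.
2. Tube A gets the CXCL12 conjugate on ice while the cells are intact. I'll wash it away before fixing and permeabilizing for αSMA.
3. Tube B gets the same conjugate after permeabilization.
4. Each tube needs a background control processed the same way, and I'll exclude dead cells from both.
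5. I'll cluster without the CXCL12 channel so that populations match across tubes, and then display A and B side by side.
6. I'll keep unfixed cells for single-cell RNA sequencing, to get evidence of production that doesn't rely on this antibody.

If A is near background in all clusters, I can read B in the usual way. If a cluster's signal is largely there in A, its protein could be either acquired or homemade, and plentiful Cxcl12 RNA would keep it in the running as a source.

I'll order enough conjugate for both tubes. Clusters with mainly external signal will be annotated "surface-associated CXCL12", and none of them gets called a producer without support from the RNA.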